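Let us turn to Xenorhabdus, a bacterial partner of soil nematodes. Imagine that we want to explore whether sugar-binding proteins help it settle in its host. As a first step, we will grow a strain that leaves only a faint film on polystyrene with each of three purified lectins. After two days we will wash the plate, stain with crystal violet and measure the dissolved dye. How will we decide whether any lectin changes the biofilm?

Most of you would subtract a well of sterile medium plus lectin from each treated culture. That assumes the background is the same with and without bacteria, and the assumption can fail. When PLL lectins are added to Photorhabdus laumondii TT01, a poor biofilm former, the sterile wells retain more dye than the cultures, although treated and buffer cultures show no detectable difference. Subtract, and you have negative biofilm. If the lectin blank also exceeds the buffer blank, your arithmetic has manufactured an inhibitor. Our Xenorhabdus might give us the same trouble, so we design the plate to find out.

First, set up four kinds of well: culture with lectin, culture with an equal volume of its buffer, sterile medium with the same lectin dose, and sterile medium with buffer. Cover all three lectins, with at least three wells per group on one plate. Incubate, wash and stain them all alike.

Second, look at the raw absorbances. Is either sterile group clearly above its matching culture? If so, it cannot be that culture's background, since a part cannot exceed the whole. Do not subtract it, and do not tidy the negatives into zeros.

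You will ask where the dye is going. It may be sticking non-specifically to the plastic, but notice that we disqualified the blank without needing to settle that.

Third, if a blank fails, compare the unsubtracted lectin cultures with the unsubtracted buffer cultures. You get a serviceable test of whether staining changed, with no promise of a truer figure for biomass.

Fourth, plot the sterile groups beside the cultures so that everyone can see the interference. A film this faint can conceal a modest effect, so for any lectin whose cultures match the buffer cultures, we will write "no detectable change in staining."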